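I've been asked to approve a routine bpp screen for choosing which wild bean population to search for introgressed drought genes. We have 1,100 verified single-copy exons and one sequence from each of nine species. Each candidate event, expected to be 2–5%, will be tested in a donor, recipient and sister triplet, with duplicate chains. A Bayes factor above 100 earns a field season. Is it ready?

Hidden paralogues would be most people's concern, but these exons are verified as single-copy.

What bothers me is that each decision rests on one selection of material. Repeats within a selection can't show how far another would move the answer. Rabbits given the same vaccine can yield antibodies of different potency from cohort to cohort, for unknown reasons, and reassaying one cohort won't expose that. Each triplet is my cohort. We could spend a season on a doubtful event, or pass over a real one.

With one sequence per species, bpp's verdict on a few percent can flip according to the species included and the other gene flow modelled. I'll ask for nine-species runs to start now, on random halves of the loci. We'll also fit sets of about five, including lineages with major gene flow, and run both sizes with and without those events. Candidates qualify if support persists everywhere. Those with conflicting verdicts go down as unresolved.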